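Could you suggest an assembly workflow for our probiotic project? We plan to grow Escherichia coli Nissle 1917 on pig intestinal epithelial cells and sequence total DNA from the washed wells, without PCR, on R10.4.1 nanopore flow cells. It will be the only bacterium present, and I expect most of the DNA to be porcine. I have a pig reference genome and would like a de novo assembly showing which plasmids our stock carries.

Try first subtracting the pig reads and then assembling only those with Dam 6-methyladenine (6mA). E. coli has Dam and pigs do not, so the mark identifies bacterial reads without a bacterial reference.

Subtraction alone can mislead. In native nanopore data from Shigella flexneri in cultured human cells, it leaves human repeats that assemble as false plasmids, and the chromosome gets tangled with the largest plasmid. Adding Dam selection recovers the real plasmids and the chromosome, sometimes in a few pieces. That benefit is known for R9.4.1 pores and isn't established for your organism, host or chemistry, so build in a comparison.

Basecall with a 6mA model suited to R10.4.1, retaining the tags, and remove pig-aligned reads. From the remainder, collect reads with at least one methylated Dam recognition site. Assemble that subset and the entire remainder separately, using your normal quality filter and identical settings.

If selection gives fewer pig-repeat contigs and a simpler graph without losing bacterial sequence, take your plasmid list from the selected assembly.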